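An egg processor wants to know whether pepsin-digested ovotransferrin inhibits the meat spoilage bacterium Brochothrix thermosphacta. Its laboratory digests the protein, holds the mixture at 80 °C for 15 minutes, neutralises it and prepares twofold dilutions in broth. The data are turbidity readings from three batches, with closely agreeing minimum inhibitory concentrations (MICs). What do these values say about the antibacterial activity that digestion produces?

Begin with what reaches the well. Suppose a fresh digest inhibits growth at a concentration M, expressed as starting protein. If stopping the enzyme leaves a fraction f of its potency, the measured MIC is approximately M/f.

Every batch stopped the same way carries that factor. Replication therefore sharpens the estimate of M/f without separating a weak digest from a damaged one.

Nor can f be assumed to equal one. For lactoferrin, heating can leave only about a twentieth of the potency retained by stopping pepsin at pH 8.0. The heat tolerance of its peptide lactoferricin is no guarantee, since larger fragments or combinations of peptides may supply the activity. The evidence is limited even for lactoferrin, so ovotransferrin needs its own measurement.

Two halves of one digest share M, which cancels in their ratio:

R = MIC(heat)/MIC(pH) = f(pH)/f(heat).

This gives the procedure.

1. As a starting recipe, digest 5% (w/v) protein for four hours at pH 3.0 and 37 °C, with pepsin at 3% of protein mass. Verify digestion by SDS-PAGE.
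2. Heat half at 80 °C for 15 minutes. Leave the rest unheated and stir in 1 M NaOH gradually until the pH stays at 8.0.
3. Match pH and salt so that neither enters the ratio. Freeze-dry both halves whole, since fractionation can introduce another loss.
4. Determine both MICs at one endpoint, such as at least 50% inhibition, alongside intact ovotransferrin and a salt-matched enzyme blank.
5. Calculate R for each independent digest.

A twofold series can slip by one well through noise, so R = 2 establishes little. A repeated R of at least four suggests that heating removed activity. In that case, judge the candidate by its unheated MIC, and then confirm its performance in meat with any intended cooking.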